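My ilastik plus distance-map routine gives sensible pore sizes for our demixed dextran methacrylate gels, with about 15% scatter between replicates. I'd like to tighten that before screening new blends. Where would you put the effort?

I'd put it into sample preparation, especially the time between mixing and crosslinking, since demixed domains keep coarsening until the network locks them in. That said, 15% is respectable for these gels, and your analysis is probably the smallest contributor.

Spend a day locating the scatter first. Make three independent mixes, cast three gels from each and image four or five fields per gel. Compare the variation between mixes, between gels and between fields, then start with whichever dominates.

1. If gels from one mix differ, standardise timing and curing. Fix the mixing speed and duration, time the delay before curing to within a few seconds, and hold the temperature within about 1 °C. Keep mould thickness constant and, if you photocure, measure the intensity at the sample position.

2. If mixes differ, tighten the composition. Prepare stocks by weight, use a positive-displacement pipette, make the initiator fresh and reserve one dextran methacrylate batch for the whole screen. Small concentration or substitution differences matter most near the phase boundary.

3. If fields differ, sample more. Aim for a few hundred pores per gel, in fields at least ten pore diameters wide, at preset positions and a fixed depth away from the glass. Let every gel swell for the same time in the same buffer.

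4. If rescanning one field shifts the result by more than a few percent, look at the analysis. Fix the acquisition settings and use one frozen ilastik classifier, trained across several days and blends. Moving the probability cutoff from 0.4 to 0.6 is a quick test of sensitivity.

If the scatter won't budge, screen anyway. At 15%, four independent preparations per blend give a standard error of 7.5%, enough to pick out differences of roughly 35 to 40%, and you can add replicates for the close contenders. Include one reference blend in every session so that day-to-day drift doesn't pass for a formulation effect. If a new blend measures smaller than it looks, check for matrix droplets inside its pores. A distance map treats these as walls, so count any that are isolated in 3D as pore space, using the same rule for every blend.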